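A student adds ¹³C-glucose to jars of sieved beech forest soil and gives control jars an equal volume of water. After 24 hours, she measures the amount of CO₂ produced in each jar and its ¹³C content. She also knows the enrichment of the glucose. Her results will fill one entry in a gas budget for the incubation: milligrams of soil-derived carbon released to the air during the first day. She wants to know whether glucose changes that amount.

Begin by deciding which quantity is needed. When the question is how fast organic matter decomposes, native CO₂ can mislead. Microbes may switch to respiring the sugar while still breaking down organic matter for nitrogen, so native respiration can fall as gross nitrogen mineralisation rises. That question calls for a parallel ¹⁵N pool dilution assay.

Here, the budget asks for soil carbon released to the air in one day. Native CO₂ measures that directly, and ordinary isotope partitioning is sufficient.

With A denoting the atom% ¹³C of the glucose or of the CO₂ respired in amended and control jars, calculate:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Do this for each amended jar, express the result as carbon per mass of dry soil, and subtract the release from the water controls. Report the mean difference with its uncertainty. A negative value means that glucose reduced soil-derived carbon release over those 24 hours, and a positive value means that it increased it. The student can enter the result in her budget as it stands.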